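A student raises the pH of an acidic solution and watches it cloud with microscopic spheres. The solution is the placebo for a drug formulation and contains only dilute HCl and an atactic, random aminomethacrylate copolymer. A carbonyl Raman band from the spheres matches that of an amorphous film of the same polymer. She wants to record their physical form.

Band positions arise from local molecular surroundings, which a glass and an unmeasured crystal can share. When a small drug molecule separates as droplets, a matching band therefore needs a separate test for order.

That ambiguity requires something capable of forming a lattice. A lattice requires regular repetition, and this placebo's only precipitating component has irregular stereochemistry and monomer order. It has no crystalline form to overlook. Raising the pH simply removes its charge and drives it out of solution. She can accept the reference match and record amorphous polymer.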